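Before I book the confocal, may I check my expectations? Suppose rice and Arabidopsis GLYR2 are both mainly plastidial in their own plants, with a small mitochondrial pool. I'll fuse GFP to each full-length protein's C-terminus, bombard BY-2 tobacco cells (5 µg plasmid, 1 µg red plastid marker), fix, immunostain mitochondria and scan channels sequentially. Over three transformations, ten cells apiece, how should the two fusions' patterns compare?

Let's start with what each fusion presents to the cell. The targeting sequence is at the N-terminus, so with GFP on the other end of the full-length protein, we leave that signal exposed. BY-2 cells have nongreen plastids, but these import proteins well, and we avoid chlorophyll fluorescence.

Could tobacco send a rice or Arabidopsis protein somewhere it wouldn't normally go? To change our answer, it would have to reverse the organelle preference or misread one of the two signals. Plastid and mitochondrial import machinery is well conserved across flowering plants, so that is unlikely. Host and expression level can more plausibly shift the proportions, and a heavily loaded cell may show some cytosolic haze. We'll therefore favor moderate expressers and avoid treating the ratios as native values.

Could we miss the small mitochondrial pool? In dim cells we might, especially beside bright plastids, but the immunostain tells us where to look. Sequential scanning limits bleed-through, and a marker-only sample will confirm that faint green spots are real.

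So we should expect the two fusions to look essentially alike. Both should give strong GFP overlapping the red plastid marker, perhaps including stromules, with weaker signal in smaller puncta that match the mitochondrial stain. Some cells may look plastid-only because the minor pool falls below detection. That variation should appear with both constructs, with no reason to expect a consistent difference in destination. We can go ahead and book the confocal.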